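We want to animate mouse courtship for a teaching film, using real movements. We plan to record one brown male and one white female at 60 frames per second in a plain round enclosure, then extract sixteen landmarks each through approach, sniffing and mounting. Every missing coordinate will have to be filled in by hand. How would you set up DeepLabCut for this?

Your key scenes put one body on top of another, and you need nearly complete poses throughout. Methods that find parts first and allocate them to individuals afterward leave holes in such scenes, probably because the allocation becomes uncertain. The natural choice, a multi-animal project, could therefore give you a clean approach followed by a mounting sequence full of gaps and exchanged identities, even after much more labeling.

Odd as it sounds, I would create a single-animal project (`multianimal=False`). With a distinguishable pair that stays on camera, it can deliver more correct points during contact. Define 32 parts, from `brown_nose` to `white_tailbase`, and connect them only within each animal. Label both mice in every training frame, favoring contacts, and add batches of about 200 frames until held-out accuracy stops rising. Even covered landmarks will get a prediction, so review abrupt jumps and stretched bodies before you animate.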